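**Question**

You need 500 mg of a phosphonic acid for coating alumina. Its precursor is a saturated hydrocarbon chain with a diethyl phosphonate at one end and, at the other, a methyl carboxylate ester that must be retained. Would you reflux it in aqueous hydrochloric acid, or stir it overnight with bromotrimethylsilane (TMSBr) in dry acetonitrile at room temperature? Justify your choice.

**Model answer**

Either treatment could alter groups besides its target and so deliver a different compound. This happens in lipid analysis, where a sulfur reagent intended to add across a double bond displaces an adjacent acetate.

TMSBr releases ethyl bromide, which can ethylate an amine freed from Boc in the same pot, even with no base present. Such substrates warrant 3-mercaptopropyl silica together with triethylamine. This precursor, however, contains no amine or comparable nucleophile, masked or otherwise, so the additives would protect nothing.

Hot acid would hydrolyse the carboxylate ester, so choose plain TMSBr. Stir until phosphonate cleavage is complete, evaporate, and hydrolyse the silyl esters in aqueous methanol.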